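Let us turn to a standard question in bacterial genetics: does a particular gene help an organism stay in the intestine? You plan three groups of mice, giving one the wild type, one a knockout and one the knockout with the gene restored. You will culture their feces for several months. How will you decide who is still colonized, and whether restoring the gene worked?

You must look inside, even when the feces are negative. We know from derivatives of one Klebsiella pneumoniae strain, in streptomycin-pretreated male mice, that bacteria can remain two to three months after detectable shedding ends. The restored mutant can rival the wild type internally, at roughly ten to a hundred times the nominal fecal detection limit. Other systems may behave similarly. So keep all your animals to the same final day, and plate proximal intestine, ileum, cecum and colon contents separately on your selective medium. Report shedding duration by itself, and let the segments decide final colonization and rescue.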